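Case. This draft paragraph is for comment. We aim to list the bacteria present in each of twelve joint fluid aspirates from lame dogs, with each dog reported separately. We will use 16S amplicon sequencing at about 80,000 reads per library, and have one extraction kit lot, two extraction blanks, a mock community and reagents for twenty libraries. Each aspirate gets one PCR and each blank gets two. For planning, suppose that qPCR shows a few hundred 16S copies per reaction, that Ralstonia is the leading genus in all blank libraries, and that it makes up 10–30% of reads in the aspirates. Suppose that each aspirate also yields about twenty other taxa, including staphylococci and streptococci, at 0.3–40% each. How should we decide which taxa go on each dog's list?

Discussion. The obvious rule is to remove taxa found in the blanks and list the rest. The test of that rule is whether a sterile joint would also produce a list.

With about 300 copies per reaction, a taxon at 0.3% represents roughly one starting molecule, and one at 3% about nine. Reagent contaminants that scarce will enter some tubes and miss others by chance. The four blank libraries represent only two extractions, so they will miss many of them. A sterile aspirate could therefore yield several taxa absent from every blank and apparently unique to that dog.

Sequencing depth cannot help, because 80,000 reads merely recount the same molecules. The mock community checks identification but does not reveal the range of rare contaminants. Requiring a taxon in several dogs would favour contaminants and discard individual infections. Duplicating every PCR would expose some chance detections, but seventeen of the twenty libraries are already committed.

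Ralstonia offers a yardstick inside each sample. It leads every blank, so other contaminants from the same reagents should seldom greatly exceed it. At 10–30% of reads, it represents roughly 30–90 copies, enough to be reasonably stable. A taxon well above it is hard to explain as reagent background, whereas one below it could be either background or real. The boundary is approximate, because counts fluctuate and one stray cell carries several 16S copies.

Skin carried in by the needle could still pass this test, especially staphylococci, and extraction blanks cannot reveal that. The lists therefore describe DNA in the aspirate and do not establish joint infection.

Each dog's list should contain only taxa that clearly exceed Ralstonia in that dog's own library and are not prominent in the blanks. The three spare libraries should repeat the aspirates with the closest calls, accepting a borderline taxon only if it exceeds Ralstonia both times. Everything else is reported as indistinguishable from background. This risks missing scarce true organisms, but is very likely sounder than blank subtraction. Most lists will be short, and some may properly be empty.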